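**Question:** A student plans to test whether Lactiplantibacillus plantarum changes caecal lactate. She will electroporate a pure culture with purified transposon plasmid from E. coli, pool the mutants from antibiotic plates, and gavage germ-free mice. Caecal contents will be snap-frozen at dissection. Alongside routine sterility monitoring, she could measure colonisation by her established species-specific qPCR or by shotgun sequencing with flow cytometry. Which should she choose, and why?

**Model answer:** The obvious concern is that fermentation will continue after sampling, but immediate freezing stops it.

The design resembles a risky one, in which a second organism helps make a library and a targeted assay later overlooks it. In libraries made by conjugation, live E. coli donors can survive selection, reach an empty gut and potentially cause changes that are attributed to the recipient.

This requires living donor cells to have been mixed with the recipient. Here E. coli supplies only purified DNA, and an electric pulse delivers it. There is no donor on the plates to be collected, and so none to expand in the mice.

She should use her established qPCR, which measures the load she needs at lower cost, keep the routine sterility monitoring, and compare lactate with that in germ-free controls as usual.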